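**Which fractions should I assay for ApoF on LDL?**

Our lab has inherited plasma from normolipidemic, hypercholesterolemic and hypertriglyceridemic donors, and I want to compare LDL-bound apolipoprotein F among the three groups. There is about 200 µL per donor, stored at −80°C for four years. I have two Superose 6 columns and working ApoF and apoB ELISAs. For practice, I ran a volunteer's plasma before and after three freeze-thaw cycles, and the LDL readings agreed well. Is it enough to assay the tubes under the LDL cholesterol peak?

**Best answer**

No, you also need the later tubes, because most of the ApoF that was on LDL will now elute near 96 kDa. It dissociates slowly at −80°C. Expect about a fifth to move within six months and very little to remain on LDL after years. Your practice run could not reveal this, since a few quick freeze-thaw cycles leave the profile intact. Reading only LDL would make all three groups look nearly empty.

1. Pool donors with similar lipids to get enough volume. Make several pools per group, match their storage times, and count each pool as one replicate.
2. Measure lipids and total ApoF before filtering at 0.45 µm. The filter spares ApoF but can take out half the triglyceride.
3. Connect the columns in tandem, load 250–500 µL, and collect 1 mL fractions.
4. Use cholesterol to place LDL and size standards to place 96 kDa. Assay ApoF in every tube, starting before LDL and finishing after albumin.
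5. Mark off the LDL, 470 kDa and 96 kDa peaks at the dips between them. Sum concentration times volume for each.
6. **Add the 96 kDa amount to the LDL amount.** This estimates what LDL originally carried. The 470 kDa peak is HDL-associated and appears stable, so it stays out of the sum.
7. Divide by the plasma volume loaded for a concentration. For ApoF per particle, divide the summed amount by apoB across the entire LDL peak, both in moles.

The three peaks should account for roughly 90% or more of the ApoF you loaded. Normolipidemic plasma should give around 1 µg/mL on LDL, while hypertriglyceridemic pools may show none even after addition.

Call the results reconstructions, as the evidence comes from few samples in one laboratory. As your own check, assay the full profile of a fresh draw and confirm that the 96 kDa peak is missing.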